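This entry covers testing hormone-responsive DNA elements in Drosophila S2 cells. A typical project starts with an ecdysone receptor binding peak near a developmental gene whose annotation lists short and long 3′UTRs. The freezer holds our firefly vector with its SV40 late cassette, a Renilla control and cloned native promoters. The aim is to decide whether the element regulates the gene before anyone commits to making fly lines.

Always test the element with two different polyadenylation sites (PAS). SV40 is processed so efficiently that our stock vector can conceal an element that increases mature mRNA through better cleavage.

1. Find the proximal PAS in 3′ end data or annotation. Suspect a weak site, with room for improvement, if the short isoform is below roughly 30% in most cell types.
2. Build four plasmids on the native promoter, since the outcome can depend on the promoter. A has SV40 alone, B has SV40 plus the element, C has the proximal PAS alone, and D has the proximal PAS plus the element.
3. Verify that C and D retain no SV40 PAS, which would rescue uncleaved transcripts and defeat the assay. Use about 100 base pairs of native sequence, keeping the processing elements on both sides. A full 3′UTR would introduce stability effects.
4. Transfect equimolar amounts and normalize to Renilla, so that copy number and delivery are comparable.
5. Calculate B/A for transcription and (D/B)/(C/A) for processing. Include D/C for net output, because lower B can masquerade as better processing.
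6. Measure read-through using linearized plasmids, which prevent transcription around the circle. Remove plasmid from the RNA with DNase, and use random primers to capture unpolyadenylated transcripts. Divide the qPCR signal beyond the PAS by that within luciferase. Better cleavage lowers this value in D relative to C.
7. Run an actinomycin D chase and 5′ RACE to exclude altered stability or initiation sites.
8. Disrupt the chromosomal element and measure total mRNA and isoforms, by northern blot or long/total ratio. Include ecdysone, because resting cells may show little. Do not assume that extra light predicts extra endogenous protein.
9. Record an SV40-only negative as "no transcriptional enhancement detected; processing untested." The mechanism has little direct support, and distal sites respond inconsistently, so rely on these checks to establish whether it applies to your fly gene.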